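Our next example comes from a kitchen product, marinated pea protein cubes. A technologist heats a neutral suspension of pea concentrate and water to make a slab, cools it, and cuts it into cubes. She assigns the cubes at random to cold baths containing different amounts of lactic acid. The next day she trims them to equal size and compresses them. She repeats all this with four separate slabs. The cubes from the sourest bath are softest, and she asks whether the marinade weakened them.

You may remember that acid and a soft heated gel can be a deceptive pairing. When acid goes into a concentrated suspension before cooking, it can form a weak gel that holds on to air. Heating then coarsens the bubbles, and the acidified samples fail at holes that the controls never had.

But look at the order of events here. The slab was cooked before it met any acid. Whatever bubbles it contained were already fixed in place, and random assignment spread them among the baths. They may add scatter, but acid had no chance to change how much air went into the cooking step.

So she should carry on with the standard analysis. She averages the cubes for each bath within each slab, fits hardness against treatment with slab as a block, and reports differences from the control bath with confidence intervals. If the decrease is clear, she concludes that the marinade weakened the cubes. Whether it did so through swelling or altered protein interactions is a separate question.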